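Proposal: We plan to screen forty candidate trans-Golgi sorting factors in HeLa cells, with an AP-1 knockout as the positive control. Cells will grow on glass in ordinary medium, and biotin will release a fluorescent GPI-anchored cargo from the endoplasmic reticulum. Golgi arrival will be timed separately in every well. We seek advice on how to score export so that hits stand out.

Review: Slow delivery can pass for slow export, but your separate arrival measurements cover that. My concern is that each well loses one component, while an outcome such as export may be reachable in several ways. Whatever survives can keep the score normal. A protein that grips its partner at two sites, for instance, can still pull it down after a mutation destroys one grip.

Here the survivor is a second exit. Without AP-1, cargo leaves the Golgi in microtubule-dependent, apparently unsorted tubules. Scored by fluorescence loss alone, your positive control would look negative, and any candidates that behave similarly would be discarded.

Run every line with and without 10 µM nocodazole, added four hours before release and maintained. Confirm that stacks scatter and that unedited cells still export. Image for two hours, fit the decline from the peak, and compare knockout-to-control time constants between conditions. For AP-1, expect a ratio near one without the drug and approaching two with it. Before rejecting a candidate, also inspect its carriers, with microtubules intact, for excess tubules.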